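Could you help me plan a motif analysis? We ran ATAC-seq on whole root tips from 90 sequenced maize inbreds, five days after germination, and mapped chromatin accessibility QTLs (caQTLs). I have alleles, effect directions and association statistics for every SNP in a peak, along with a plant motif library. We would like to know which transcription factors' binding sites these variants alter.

A root tip contains cap, epidermis, cortex, endodermis and vascular cells. An endodermal factor acts at few of your peaks, so a test across all peaks buries it under unrelated caQTLs and nonfunctional motif matches.

1. Find single-cell ATAC data from maize root tips of similar age. Any inbred will do, since you only need each cell type's accessible regions. Keep broadly open regions as a separate set.
2. Within each set, compare caQTLs with tested, non-associated SNPs from that same set. This matters most, because outside controls make ordinary endodermal motif content look like a genetic effect.
3. Calculate delta as the more accessible allele's motif score minus the other allele's. Call the motif altered when absolute delta exceeds 2, and try neighboring cutoffs.
4. Apply Fisher's exact test to altered and unaltered counts, correcting across all motifs and sets.
5. Run the pooled test too, for broadly acting factors.

Check that each hit's regions are preferentially open in cells expressing the candidate factor, then seek binding or mutant evidence.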